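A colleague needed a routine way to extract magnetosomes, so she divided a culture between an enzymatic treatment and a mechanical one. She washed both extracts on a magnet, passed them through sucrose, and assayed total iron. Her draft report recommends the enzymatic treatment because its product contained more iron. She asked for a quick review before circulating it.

Magnetite may hold only 25–45% of a magnetotactic cell's iron, and unbroken cells can carry their entire load through magnetic washes and 60% sucrose. Her winner may simply have lysed worse. She should count DNA-stained cells before and after treatment to obtain the surviving fraction, u. Iron is inflated by an estimated factor of 1 + ku/[f(1 − u)], where f is the magnetite share and k is cell recovery relative to free particles (0–1). At 90% lysis and equal recovery, the excess is roughly 25–45%. If electron microscopy reveals cells, she should disrupt, repurify and reassay.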